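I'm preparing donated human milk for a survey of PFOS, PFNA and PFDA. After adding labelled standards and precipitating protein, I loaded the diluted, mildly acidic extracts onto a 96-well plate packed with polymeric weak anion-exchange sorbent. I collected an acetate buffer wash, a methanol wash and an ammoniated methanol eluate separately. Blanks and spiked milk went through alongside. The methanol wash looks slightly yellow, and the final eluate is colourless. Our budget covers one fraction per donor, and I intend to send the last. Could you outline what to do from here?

Your three fractions arise from the way charged and neutral compounds leave the sorbent. Under mildly acidic conditions, its amines are positively charged and hold the perfluoroalkyl anions. Buffer removes salts, methanol removes much of the neutral material, and ammonia finally neutralises the amines and frees the acids.

An organic wash can carry off most long-chain PFAS when the sorbent is magnetite coated in primary-secondary amine. Your plate contains conventional weak anion-exchange polymer, which holds them through methanol, so send the final eluate as you intended. The yellow colour is probably milk pigment and says nothing about where the PFAS went.

1. Match each final eluate to its donor using the plate map, and include the corresponding eluates from your blanks and spiked milk.
2. Evaporate them nearly to dryness under gentle nitrogen, taking care to avoid splashing between wells.
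3. Redissolve each in 200 µL of methanol, or the solvent your receiving laboratory specifies, and mix thoroughly.
4. Transfer to polypropylene vials without PTFE liners, since fluoropolymers can contribute background. Cap tightly and ship cold.
5. Supply the milk masses, any aliquot factors, and the identities and amounts of the labelled standards. Ask for quantification against those standards by liquid chromatography with tandem mass spectrometry.
6. Inspect the blanks and internal-standard responses when the results arrive. Calculate corrected spike recovery as 100 × (amount found − unspiked amount) / amount added. Aim for 70–120%, with replicate relative standard deviations below 20%.
7. Express each accepted result per gram of milk, and report values under the quantification limit as below that limit.

There is no reason to spend your budget on the washes. You can dispose of them once the batch has passed its routine quality checks.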